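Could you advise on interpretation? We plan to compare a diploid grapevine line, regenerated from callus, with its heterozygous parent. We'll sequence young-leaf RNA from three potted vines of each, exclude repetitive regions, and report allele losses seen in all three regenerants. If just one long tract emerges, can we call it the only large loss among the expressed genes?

Your report would contain only events that pass in every sample. A filter designed for ideal cases is silent about the real ones it excludes. Peptide searches that assume nearly complete digestion, for instance, never score the long fragments left by a rushed digest.

Your unseen class would be losses that vary among vines, so one tract is a minimum.

In banana, cultured plantlets can be chimeric or differ in their deletions, and requiring agreement can conceal even the prevailing one. I suspect that grapevine is vulnerable too. To find out, compare each vine separately with the parent, seeking neighbouring genes whose allele fractions move away from one half. Check those tracts in genomic DNA from dozens of vines and several tissues, and save the three-way agreement for point markers.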